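Ribosomal gene trees are meant to place bacteria in the right genus. Among close relatives, small errors in the reference alignment can misplace a sequence, and switching tree-building methods won't expose them, because every method reads that alignment.

Likewise, thermal, diffraction and infrared tests can all suggest that a milled drug has entered its carrier when much of it is gone, probably destroyed by impacts. None of the three measures how much intact drug remains.

In both cases, several checks have one blind spot.

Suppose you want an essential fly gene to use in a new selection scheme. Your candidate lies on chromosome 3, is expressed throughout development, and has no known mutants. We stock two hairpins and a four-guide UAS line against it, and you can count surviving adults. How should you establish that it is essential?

Those stocks would all report through one crude measure, and checks with a common weakness reinforce each other's mistakes. Survival counts, like the powder tests, look alike for quite different reasons. Separate side effects could leave your scheme resting on a dispensable gene.

RNAi and somatic CRISPR can both strand adults in the food, mimicking lethality, when nulls are healthy. So cross the guide line to nos-GAL4 with UAS-Cas9, sequence two independent frameshifting deletions, and compare trans-heterozygote counts with Mendelian expectations, inverting vials before eclosion. If nulls are healthy, repeat each treatment in null and wild-type flies. Persistent harm indicates an artifact, and protection suggests compensation.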